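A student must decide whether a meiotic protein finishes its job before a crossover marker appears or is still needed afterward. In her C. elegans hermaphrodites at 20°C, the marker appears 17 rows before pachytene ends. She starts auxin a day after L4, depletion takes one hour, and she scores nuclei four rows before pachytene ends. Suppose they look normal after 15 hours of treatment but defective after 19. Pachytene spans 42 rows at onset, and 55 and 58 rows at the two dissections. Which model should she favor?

**1. Where were the scored nuclei when they lost the protein?**

Subtract the lag, leaving 14 and 18 hours without protein. Number the rows backward from the end of pachytene, where they narrow to two nuclei. Then retrace the path at the speed belonging to each region: about 0.57 rows per hour in the last 12 rows, 0.79 between rows 12 and 20, and 1.2 in early prophase.

Going from row 4 back to row 12 takes 8 ÷ 0.57, or 14 hours. The normal nuclei therefore lost the protein near row 12. The defective nuclei had four more hours, worth 4 × 0.79, or about three rows, so they lost it near row 15.

Because pachytene grows, express these positions as (length − row) ÷ length using both ages. Row 12 lies 71% or 78% of the way through, and row 15 lies 64% or 74% through.

**2. Which model follows, and would one row per hour agree?**

Losing the protein at row 15 causes a defect even though the marker appeared at row 17. She should favor a continuing requirement, lasting until somewhere between rows 15 and 12.

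One row per hour would put the losses at rows 18 and 22. The protein would seem dispensable by row 18, before the marker appears, which supports the opposite model. That rule averages movement from meiotic entry onward and hides the late slowdown, overstating travel here by half or more.

**3. What should she verify before committing?**

Her margin is only two rows, and the speeds come from small samples without auxin. She should photoconvert about three rows of Dendra2-H2B nuclei with 405 nm light, recover the worms on auxin, and image about 10 hours later. The displacement of the band's center divided by elapsed time gives her own rate. She should measure mid and late pachytene separately, with at least five gonads each and biological replicates, then redo the first answer.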